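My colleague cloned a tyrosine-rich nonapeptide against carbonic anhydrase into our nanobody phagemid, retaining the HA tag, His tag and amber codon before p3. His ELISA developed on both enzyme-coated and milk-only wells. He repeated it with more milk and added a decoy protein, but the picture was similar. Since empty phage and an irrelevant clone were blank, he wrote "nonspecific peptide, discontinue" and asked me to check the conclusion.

The plates show that this fusion binds blocked wells, but the verdict on the peptide is premature. Short aromatic peptides can acquire background when joined to a long tagged linker. Neither blank control contains that pairing, so they establish only that the vector is not sticky unaided. The extra milk and the decoy both left the pairing in place.

I would ask for one new construct. He should delete the tag region and amber codon by inverse PCR and connect the same nonapeptide to p3 with three alanines. His anti-phage antibody will still detect it. He should then run four preparations side by side: the original, the shortened clone, and each vector without peptide. All need equal virion concentrations and a dilution series on enzyme and milk alone.

Should the milk signal recede while enzyme binding holds, he should continue in the shortened vector. Should it stay, affinity for plastic or milk becomes the next question. I cannot promise a rescue, because the precedent is narrow and does not separate linker length from tag composition or the amber codon. This comparison will tell him whether it applies.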